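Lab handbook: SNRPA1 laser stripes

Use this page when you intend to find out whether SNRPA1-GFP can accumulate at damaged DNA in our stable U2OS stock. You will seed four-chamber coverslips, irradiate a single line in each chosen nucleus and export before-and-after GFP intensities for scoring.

1. Give separate chambers vehicle, 50 μM DRB or 100 nM spliceostatin A. Untreated cells show little or no stripe, and inhibiting transcription or splicing uncovers it.
2. Irradiate after one hour, because prolonged treatment disturbs the damage response.
3. Match laser settings, include GFP alone and image immediately, so that differences are interpretable.
4. Subtract background and divide the track's fold change by the nucleus's, to correct for fading.
5. Log drug-only stripes as inhibitor-dependent. If none appear, check γH2AX and move to higher, transient expression, which also reveals recruitment.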